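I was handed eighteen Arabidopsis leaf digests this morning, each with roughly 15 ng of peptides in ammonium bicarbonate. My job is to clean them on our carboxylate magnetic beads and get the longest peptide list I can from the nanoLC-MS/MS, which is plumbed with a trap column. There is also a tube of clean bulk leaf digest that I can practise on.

With so little peptide, I cannot spare what will stick to surfaces during an additive-free clean-up. I need a carrier. My first thought is SDS, since the beads cope with 5% at 250 ng, but that tolerance does not carry down. Near 10 ng, only about 0.1% clears properly, and 1% would leave me around a quarter of my identifications.

Mixed-length polyethylene glycol is the better bet, as it could put me ahead of unprocessed material. I will dissolve equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% overall. Each 14.25 µL digest gets 0.75 µL of that first, followed by 6 µL of beads at 50 µg/µL and 399 µL of acetonitrile. After washing, eluting, concentrating and acidifying, I will include 0.001% PEG 20,000 in the vial.

I am not convinced that this 0.1% dose beats 0.01%, because the evidence is slight. I will therefore try both, plus no additive, on 15 ng portions of the practice digest, three each, against unprocessed portions. If the doses tie, I will take the lower.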